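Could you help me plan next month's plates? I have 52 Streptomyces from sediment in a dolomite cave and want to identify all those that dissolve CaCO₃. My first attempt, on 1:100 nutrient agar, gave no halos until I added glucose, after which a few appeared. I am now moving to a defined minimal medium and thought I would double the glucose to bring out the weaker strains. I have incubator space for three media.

Results like yours probably arise because amino acid breakdown releases ammonia, which keeps nutrient agar from clearing until sugar supplies acid. That benefit may reverse on minimal medium, where glucose can mask most dissolvers for reasons still unknown. Try removing it before adding more.

Give your first slot to minimal agar with 2 g/l CaCO₃ and no added sugar. Use 0.5 g/l L-asparagine for nitrogen and report that choice, as ammonium salts can cause acidification. Give the second slot to identical agar with 5 g/l glucose. Use the third for 1:100 nutrient agar with 2.5 g/l CaCO₃ and 2 g/l glucose.

Run all 52 strains on each, with uninoculated controls, for four weeks at 28°C, noting growth separately from halos. Present each medium's positive fraction, and regard the fraction clearing at least one as a minimum.

Little is known about how widely suppression occurs, so compare the numbers clearing only the first or only the second of your minimal media. Record strains that clear nothing as having no detectable dissolution on these three agars.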